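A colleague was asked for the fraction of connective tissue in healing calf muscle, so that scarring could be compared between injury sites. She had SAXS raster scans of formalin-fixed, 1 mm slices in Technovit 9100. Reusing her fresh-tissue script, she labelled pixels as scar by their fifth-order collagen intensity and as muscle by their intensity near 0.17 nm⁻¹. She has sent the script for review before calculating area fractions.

Both labels need checking before any fraction is calculated. Technovit 9100 can erase collagen's meridional peaks, so a scarred region could score as having no scar. Collagen's strength offers no assurance here, nor does the persistence of its peaks in ethanol. Meanwhile, the muscle lattice can survive about 30% smaller, which puts its first peak outside her window.

She should first sum meridional profiles over histologically identified connective tissue and look for peaks at q = 2πn/D, taking D as 64–67 nm. If there are none, she must drop the collagen label and measure scar on adjacent stained sections.

To recover muscle, she should divide the native positions by 0.7, refine the resulting starts of roughly 0.25 and 0.43 nm⁻¹ on equatorial sums, and fit two Gaussians with background and loose bounds. The centres should differ by a factor near √3. Pixels lacking this pair are not automatically scar.

This behaviour is thinly documented. Scanning matched tissue fresh and just before embedding would show where any signal is lost.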